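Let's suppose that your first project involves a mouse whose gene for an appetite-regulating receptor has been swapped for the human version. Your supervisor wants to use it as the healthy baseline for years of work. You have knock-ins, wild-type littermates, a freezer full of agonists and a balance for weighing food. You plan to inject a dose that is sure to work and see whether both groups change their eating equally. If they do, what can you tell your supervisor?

You can say that the animals respond to that dose. A humanized line can respond perfectly well to a large dose, even of the natural agonist, and still fail at a small one that works in its littermates. You have to find out whether yours is such a line.

First, pick the agonist the mouse makes. If your receptor is MC4R, that means α-MSH. Leave β-MSH in the freezer, as mice lack it and it misses the deficit.

Second, and above all, choose a low dose that still works in littermates, and pair it with one five times higher. Each receptor needs its own range. For MC4R, begin with 40 and 200 pmol, delivered into the lateral ventricle as 2 µL of 20 and 100 pmol/µL in artificial cerebrospinal fluid.

Third, give both genotypes vehicle and both doses. With α-MSH, you can inject two hours before the lights go off and measure intake for five hours. Divide by what the same mouse ate during those hours the day before.

Fourth, test the interaction between genotype and dose. A significant effect in one group and none in the other does not show that the groups differ.

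Now read the pattern. If everyone responds maximally, go lower. If littermates ignore the low dose, raise it. If knock-ins never respond, try a stronger agonist and look at surface expression. If they fall short only at the low dose, they have reduced sensitivity. Before blaming the species difference, compare the two receptors in cells, for example by direct G protein activation, because a tag or poorer surface expression could contribute. And if submaximal responses match, accept normal sensitivity to that ligand.

Until you have done this, tell your supervisor that sensitivity is unverified, however good the mRNA looks, and put wild-type littermates in every experiment.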